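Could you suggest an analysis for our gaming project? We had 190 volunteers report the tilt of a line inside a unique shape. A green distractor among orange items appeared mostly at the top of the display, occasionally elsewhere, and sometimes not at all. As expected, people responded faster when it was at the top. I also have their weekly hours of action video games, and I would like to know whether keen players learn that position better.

Most people would correlate hours with the elsewhere-minus-top RT difference. However, that benefit grows with how strongly green captures someone, so it could track gaming without any difference in learning.

Calculate capture as elsewhere minus no-distractor RT, dividing the elsewhere trials between the two scores. Regress both benefit and hours on capture, then correlate the residuals.

Next, plot odd-trial against even-trial benefits, since a few volunteers may supply nearly all the reliability. Recalculate reliability and your correlations without those whose squared robust distance exceeds 13.8. Claim better learning only if the link withstands both tests.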